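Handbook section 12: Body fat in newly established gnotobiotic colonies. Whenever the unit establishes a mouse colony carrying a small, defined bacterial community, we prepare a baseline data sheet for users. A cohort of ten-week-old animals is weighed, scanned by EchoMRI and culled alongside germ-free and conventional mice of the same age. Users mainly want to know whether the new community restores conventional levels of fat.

1. **Base the comparison on dissected depots.** Full caeca weigh roughly 3 g in germ-free mice, 1.5 g with minimal communities and 0.5 g in conventional mice. Enlarged caeca can scan erratically as fat, making leaner animals look normal.
2. **Keep live scans for lean mass.** Do not try to salvage fat values. Correcting body weight leaves them wrong, and rescanning without the caecum can inflate conventional readings.
3. **Have one technician weigh the mouse, then remove and weigh its full caecum.** Left in place, it reveals the colony.
4. **Have another, blinded technician weigh interscapular brown, inguinal white and visceral white fat.** Fixed anatomical boundaries keep the cuts comparable.
5. **Fit depot grams = intercept + colony effect + slope × lean mass.** Total body weight is unsuitable because about a tenth of it can be caecum.
6. **Plot scanned fat against summed depots by colony.** The evidence is confined to young chow-fed males from one laboratory, so look for raised or scattered readings in ours.
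7. **Label depot weights as an adiposity index.** They omit some body fat.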